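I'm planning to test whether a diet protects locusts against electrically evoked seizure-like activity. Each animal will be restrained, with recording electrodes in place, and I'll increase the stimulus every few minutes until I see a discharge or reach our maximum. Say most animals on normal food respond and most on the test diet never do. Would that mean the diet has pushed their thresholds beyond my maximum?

It would mean that fewer respond to that particular sequence. To infer thresholds beyond your maximum, you also need the earlier part of the session to leave responsiveness unchanged.

There is a warning from adult Drosophila. With AP-2µ knocked down in all neurons, few flies seize on steps from 5 to 30 V, whereas most seize on steps from 20 to 30 V. The schedule is the probable explanation rather than a demonstrated one, and the longer version adds weak stimuli, restraint time and monitoring pulses all at once. In locusts, treat this as a risk to check.

Randomize fresh animals from each diet to your full series or to its upper steps only. Keep the maximum and the rests identical, and run the groups in the same sessions. Include both diets, because in flies the size of the gap in controls doesn't predict that in the experimental group.

Compare the fractions responding by the maximum. If skipping the low steps brings out more responses, report a schedule-dependent result and leave the non-responders without threshold values. Claim protection if the diet group responds less than controls under both schedules.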